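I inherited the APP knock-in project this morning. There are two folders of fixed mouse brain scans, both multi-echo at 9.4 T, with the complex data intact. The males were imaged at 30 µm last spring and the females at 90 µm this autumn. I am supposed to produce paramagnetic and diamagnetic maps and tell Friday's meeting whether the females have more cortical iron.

The obvious move is to run DECOMPOSE-QSM and compare means, assuming bigger voxels merely weaken both components. But in this tissue, coarsening raises the paramagnetic mean while lowering diamagnetic magnitude, so I could manufacture an iron excess in females.

I'll crop the males' k-space to 90 µm at the same field of view, then redo unwrapping, background removal, per-echo inversion and decomposition with unchanged physical kernel sizes. Averaging maps would miss reconstruction bias. Only then will I compare sexes. Evidence is sparse, so I'll measure each male's shift myself.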